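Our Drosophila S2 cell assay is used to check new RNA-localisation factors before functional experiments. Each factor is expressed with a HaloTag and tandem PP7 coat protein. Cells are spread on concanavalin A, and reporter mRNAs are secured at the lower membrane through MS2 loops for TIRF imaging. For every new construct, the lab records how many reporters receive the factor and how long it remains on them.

1. Plan for binding that lasts seconds. Tandem PP7 coat protein has nanomolar affinity in vitro, yet in mammalian cells it averages only about 3.6 s per visit, with repeated refilling of the loop. The reason is unknown, so establish the value in fly cells yourself.

2. Start with a one-loop reporter and about 1 nM far-red ligand. Sparse labelling separates individual molecules, whereas several loops can stay bright through overlapping visits.

3. Take a pilot with 100 ms exposures every 0.3 s, then set the interval to no more than about a tenth of the mean dwell. Sparing the dye by imaging every 10 to 15 s would miss most visits.

4. Mark on and off periods, closing as few gaps as possible. A returning spot is usually a new molecule, so joining appearances exaggerates residence.

5. Fit the on times, accounting for the detection limit and interrupted tracks. Do not derive affinity from the waits between visits, which also reflect free protein concentration and labelling.

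6. Repeat at several laser powers and with a loop that binds about ten times more weakly. Bleaching shortens visits as power rises, while true departure speeds up on the weaker loop. If only the mutation matters and the RNA persists, record losses as dissociation.

7. Label a separate dish with about 100 nM ligand for recruitment. Image every 2 s for 5 min, using 500 ms for protein and 300 ms for RNA. The longer exposure blurs free protein.

8. Score a reporter as positive after one overlap of 8 s or more, using cells with more than 15 mRNAs and a control lacking loops. Demanding unbroken overlap would fail good constructs. Revisit the threshold if your dwell is very different.

9. Never use these scored events to calculate dwell. A threshold T keeps only about exp(−T/τ) of visits with mean duration τ, leaving an unrepresentative long tail.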